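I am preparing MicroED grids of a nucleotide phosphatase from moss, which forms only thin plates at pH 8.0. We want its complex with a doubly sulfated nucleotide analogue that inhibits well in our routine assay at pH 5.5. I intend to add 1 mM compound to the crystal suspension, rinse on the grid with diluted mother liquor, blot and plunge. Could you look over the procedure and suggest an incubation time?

Settle the pH before the timing. Your assay and crystals are 2.5 units apart, enough for a charged analogue to become around a hundredfold weaker even if substrate binds at both. How often this happens is uncertain, so test your compound.

Run IC50 curves from pH 8.0 to well beyond the activity optimum, including values below 5.5, at constant substrate concentration [S]. For competitive binding, use each pH's Km in Ki = IC50/(1 + [S]/Km). Regard [L]/([L] + Ki) as a ceiling on occupancy at ligand concentration [L].

Unless binding proves tight at 8.0, resuspend the plates in fresh precipitant solution, strongly buffered at the most inhibitory pH that preserves diffraction. Include compound just below its solubility limit and begin with ten minutes. Exchange in stages if the plates suffer.

Replace your planned rinse, which could quickly strip ligand from such thin crystals. Any wash or cryoprotectant must match the soak in pH, buffer and compound concentration. Build the analogue only if omit density covers all of it.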